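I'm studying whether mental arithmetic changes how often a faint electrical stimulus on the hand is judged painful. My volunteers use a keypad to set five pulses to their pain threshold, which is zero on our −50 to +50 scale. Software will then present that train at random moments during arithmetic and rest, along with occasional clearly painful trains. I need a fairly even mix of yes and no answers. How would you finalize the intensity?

Most people would aim slightly under threshold and repeat the keypad adjustment regularly. That can still yield mostly yes answers, because imposed stimuli probably hurt more than self-delivered ones, and every readjustment carries that bias. Even calibrating to −5 and dropping to three pulses may be insufficient, so treat those as upper limits. Pilot the full task, since the size of the shift here is unknown. If well over half the probes hurt across conditions, try −10 or two pulses and recheck. Follow ratings by block, as they can rise even when increasing currents resemble habituation.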